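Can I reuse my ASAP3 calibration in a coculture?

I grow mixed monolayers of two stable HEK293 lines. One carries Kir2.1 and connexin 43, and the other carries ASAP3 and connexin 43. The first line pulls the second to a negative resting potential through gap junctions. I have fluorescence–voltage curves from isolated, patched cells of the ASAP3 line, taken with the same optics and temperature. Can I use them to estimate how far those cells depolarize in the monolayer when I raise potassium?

Best answer: Yes, you can. The thing to check in a setup like yours is which cells make which protein. When Kir2.1 is overexpressed in the same cell as ASAP3, it can roughly halve the response and move the midpoint positive, probably by packing against the sensor's voltage-sensing domain. That happens even if the channel passes no current, and a curve from cells without it would then mislead you.

Your channel and sensor are in separate lines. Gap junctions pass ions and small molecules, but they do not pass membrane proteins. The reporter cells receive the hyperpolarization while their sensor stays in the surroundings in which you calibrated it.

Go ahead as usual. Subtract background, correct for bleaching, and measure the starting potential in a few reporter cells in the monolayer with an electrode. Multiply each cell's F/F0 by the calibration curve's value at that potential, then read the new voltage from the curve. Be cautious with values near either plateau, where a little noise becomes a large voltage error.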